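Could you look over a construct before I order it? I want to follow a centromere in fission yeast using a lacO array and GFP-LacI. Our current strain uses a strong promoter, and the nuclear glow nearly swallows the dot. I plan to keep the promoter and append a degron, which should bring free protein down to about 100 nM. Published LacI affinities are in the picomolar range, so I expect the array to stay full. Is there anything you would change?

Leave off the degron and express stable GFP-LacI from a weak promoter. Degradation can remove bound molecules too, acting as an extra off-rate: Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. LacI lets go slowly, so the added loss can dominate, and picomolar affinity in vitro does not guarantee a full array. Your dot could be ten or more times dimmer at the same background. That estimate rests on one degron in budding yeast, so check by imaging both versions with identical settings and comparing dots in nuclei of equal glow.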